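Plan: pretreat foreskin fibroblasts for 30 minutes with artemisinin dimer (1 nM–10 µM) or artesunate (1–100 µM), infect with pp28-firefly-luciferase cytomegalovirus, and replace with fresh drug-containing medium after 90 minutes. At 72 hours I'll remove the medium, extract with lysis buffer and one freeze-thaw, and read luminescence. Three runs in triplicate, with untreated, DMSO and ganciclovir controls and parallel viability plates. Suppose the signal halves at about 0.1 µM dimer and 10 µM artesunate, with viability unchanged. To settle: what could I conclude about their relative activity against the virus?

I'm comparing two compounds in the same cells, with the same virus and timing, so inoculum and extraction efficiency should cancel. What I need to examine is anything that follows the compound, particularly since artesunate is present at a hundred times the concentration at its midpoint.

Could 10 µM artesunate inhibit luciferase itself, or a higher DMSO concentration depress the signal? Neither would automatically cancel. But I remove the medium before lysis, greatly diluting any residual drug, and the vehicle control covers DMSO. Unchanged viability argues against cell loss. Besides, extra suppression at the higher concentration would flatter artesunate, narrowing the gap. To create the gap, the dimer would have to be a potent enzyme inhibitor that survives that dilution, which I have no reason to expect.

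Equal nominal doses also needn't give equal exposure. Artesunate hydrolyses to dihydroartemisinin, which is active but decays in warm medium, while the dimer may differ in persistence, serum binding and uptake. That could plausibly shift the ratio severalfold, and the dimer's two endoperoxides account for a factor of two on simple counting. These could help explain its advantage, but they wouldn't undo a hundredfold difference in the dose cells need.

Finally, does the light represent the virus equally well for both? The pp28 promoter is a late one that depends on viral DNA replication, and ganciclovir checks that dependence here. Related compounds are unlikely to uncouple it from replication to very different degrees, although it doesn't count infectious progeny.

I would conclude that both inhibit cytomegalovirus at concentrations that spare the cells, and that the dimer is roughly 100 times more potent on a molar basis in this 72-hour assay, or about 50 times per endoperoxide. That measures inhibition of replication up to late gene expression, without identifying the target or the step blocked.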